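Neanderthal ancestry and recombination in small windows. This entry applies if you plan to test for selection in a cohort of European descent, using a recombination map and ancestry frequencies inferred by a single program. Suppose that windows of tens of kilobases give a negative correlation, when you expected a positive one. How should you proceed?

Hold off on a selective explanation. In Europeans, Neanderthal maps from separate programs show weak agreement at tens to hundreds of kilobases and good agreement above several megabases. Some give this negative sign, with uneven tract detection the leading suspect.

Add another program on the same individuals, and vary the calling threshold. Use a wavelet transform to split the maps by scale, then correlate them with each other and with recombination. Discount the negative sign if your programs manufacture it in simulations without selection. As an initial remedy, try keeping only scales where the maps agree.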